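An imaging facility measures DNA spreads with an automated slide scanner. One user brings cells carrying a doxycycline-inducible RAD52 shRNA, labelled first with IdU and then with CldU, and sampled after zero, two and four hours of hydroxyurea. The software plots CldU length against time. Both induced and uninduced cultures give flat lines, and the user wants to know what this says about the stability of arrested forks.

**1. Do the flat lines establish that forks are protected?**

No. The scanner traces fluorescence, which persists wherever one labelled strand remains. Resection of a single strand from a reversed fork's arm could leave every time point looking the same, however many fibres are scored.

**2. How should the samples be prepared instead?**

Remove the surviving strand with S1 nuclease before spreading. At each time, permeabilise cells in 0.5% Triton X-100 buffer for 5–10 minutes and wash. Apply 20 U/mL S1 in zinc-containing acetate buffer, pH 4.6, for 30 minutes at 37°C, giving a matched dish buffer only. Wash, collect and spread. Include cultures stalled with 50 µM mirin, and use neutral comets to exclude times when breaks have appeared.

**3. Which outcome would support degradation?**

CldU tracts would shorten relative to uninduced controls only in the digested set, and mirin would prevent this. S1 cuts gaps too, so non-denaturing staining after a separate 20-minute IdU pulse should confirm nascent strand exposure. The fibre evidence is sparse and inhibitor-based, so verify any knockdown effect by restoring RAD52.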